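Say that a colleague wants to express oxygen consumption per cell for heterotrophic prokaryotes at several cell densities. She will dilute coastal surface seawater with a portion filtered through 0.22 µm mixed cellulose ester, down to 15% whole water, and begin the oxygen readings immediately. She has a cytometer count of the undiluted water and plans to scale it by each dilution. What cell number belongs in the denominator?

She should count each mixture directly and plan the series with the diluent's cells included. The reason follows from where the cells come from.

Let whole water contain N cells per millilitre and make up a fraction D of the mixture. It contributes ND. If a fraction f passes the membrane, the diluent contributes Nf(1 − D). Adding these gives

N₀ = N[D + (1 − D)f].

Dividing oxygen use by ND therefore inflates the per-cell rate by a factor of 1 + f(1 − D)/D.

About a tenth of these cells pass polyethersulfone, disproportionately from small-celled taxa, and 0.12 is the default for that material. Other materials pass anywhere from about 1% to a quarter. At D = 0.15, that spans an inflation of about 1.06-fold to 2.4-fold, so she needs her own value.

She should run stained whole water, fresh filtrate and a cell-free blank at one setting that detects faint cells. Then f = (filtrate − blank)/(whole water − blank), or effectively zero if the filtrate does not exceed the blank. She can choose dilutions with that f and divide each oxygen rate by the mixture's measured time-zero count.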